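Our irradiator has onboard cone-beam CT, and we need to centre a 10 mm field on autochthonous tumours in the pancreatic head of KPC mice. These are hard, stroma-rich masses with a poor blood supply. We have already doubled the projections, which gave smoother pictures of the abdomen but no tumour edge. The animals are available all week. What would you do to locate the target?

Inject Fenestra LC into a tail vein at the supplier's dose about 24 hours before planning. It is sold for liver imaging, but it also gathers slowly in KPC tumours despite their stroma and poor blood supply. Extra projections cannot supply that contrast, and scanning an hour after injection mainly shows vessels. The next day, look for a blotchy mass whose brightest parts approach liver, and centre on the whole mass. Enhancement can persist for six days or more. Experience with this is still slight, so verify your first targets by ultrasound or dissection.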